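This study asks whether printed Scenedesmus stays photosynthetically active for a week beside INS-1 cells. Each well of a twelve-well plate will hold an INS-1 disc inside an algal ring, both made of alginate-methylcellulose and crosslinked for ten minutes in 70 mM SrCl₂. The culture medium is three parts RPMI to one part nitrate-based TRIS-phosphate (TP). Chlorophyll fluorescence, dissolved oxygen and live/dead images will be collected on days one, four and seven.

The conventional design would replace the strontium bath directly with culture medium and attribute any algal decline to co-culture. That transfer can itself kill the algae over several days, so a workable pairing could be judged incompatible.

Our primary group will therefore be fully submerged in TP for five minutes immediately after crosslinking, before receiving the blend. The interval will be timed, since a quick rinse protects very little. Directly transferred constructs and algal rings maintained in TP will serve as controls, because support for the soak is limited to one strain.

For each ring, we will compute Y(II) = (Fm′ − F)/Fm′ from steady fluorescence in the light (F) and the saturating-pulse maximum (Fm′). The main contrasts will be between groups on days four and seven, with wells as replicates. Normal appearance on day one will not count as survival.

Soaked rings may take four to seven days to reach the TP controls, so low early yields will be interpreted alongside dissolved oxygen. INS-1 tolerance of the soak will be judged from live/dead counts in soaked and unsoaked wells.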